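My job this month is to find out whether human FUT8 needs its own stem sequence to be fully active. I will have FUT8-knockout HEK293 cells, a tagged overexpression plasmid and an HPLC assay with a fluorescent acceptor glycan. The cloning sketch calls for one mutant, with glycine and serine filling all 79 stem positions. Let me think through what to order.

That mutant alone would point me the wrong way. Filling all 79 positions cuts activity per amount of FUT8 roughly in half, and shrinking to a minimal linker all but kills it, yet 44 glycine-serine residues leave it intact. I would be blaming sequence for my choice of length.

I'll order all three lengths and compare lysates with wild type over three transfections, correcting for enzyme amount, clipped bands included. The best replacement decides. If it repeatedly matches wild type, I'll report that full activity here doesn't need the native sequence.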